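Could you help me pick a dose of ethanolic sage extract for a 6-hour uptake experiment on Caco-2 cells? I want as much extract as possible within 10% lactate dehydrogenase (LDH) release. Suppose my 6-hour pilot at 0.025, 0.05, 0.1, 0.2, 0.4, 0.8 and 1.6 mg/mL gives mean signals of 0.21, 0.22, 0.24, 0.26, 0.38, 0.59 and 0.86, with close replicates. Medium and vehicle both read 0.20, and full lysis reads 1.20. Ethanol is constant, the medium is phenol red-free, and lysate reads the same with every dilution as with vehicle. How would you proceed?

The usual approach is to take the highest tolerated dose, and its weakness is the assumption that anything below a passing dose must also pass. That fails when an extract gives a bell-shaped leakage curve, with a reassuring reading at the top and damage further down. A low reading can also mislead if the extract suppresses the assay. Your series rises at every step, at the intended exposure time, and your lysate signal is unchanged. The usual choice is therefore right for you.

1. Establish the scale. Full lysis minus vehicle is 1.20 − 0.20 = 1.00. Medium and vehicle agree, so the ethanol is adding no detectable leakage.

2. Convert each signal to percentage release with 100 × (treated − vehicle) / (lysis − vehicle). From the lowest dose to the highest, your figures become 1%, 2%, 4%, 6%, 18%, 39% and 66%.

3. Apply your 10% limit. All four doses from 0.025 to 0.2 mg/mL pass. The first failure is 0.4 mg/mL, and both stronger doses leak more.

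4. Select 0.2 mg/mL. There is no need to fit a curve or interpolate toward the limit, because you have a measured dose that passes with some room to spare.

5. Prepare it as you did for the pilot. Dilute the stock in its own solvent, then add the same volume to the same phenol red-free medium. Give the control wells an equal volume of solvent alone.

6. Keep the cell culture conditions and the 6-hour exposure as they were, so that the pilot describes the experiment you actually run. In your methods, report the dose as the highest tested concentration giving less than 10% release.

Your pilot already answers the tolerance question. Run the uptake experiment at 0.2 mg/mL.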